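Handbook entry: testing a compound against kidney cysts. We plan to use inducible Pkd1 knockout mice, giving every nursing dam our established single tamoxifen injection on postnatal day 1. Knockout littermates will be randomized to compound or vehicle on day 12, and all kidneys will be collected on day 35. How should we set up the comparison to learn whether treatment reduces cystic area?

1. Check for births daily and inject each dam on day 1 at the established dose. Timing matters because measured Pkd1 deletion in kidney falls steeply when the same maternal injection is given to older pups. Experiments that compare induction ages need deletion measured at each age. Here both arms share one age, so that calibration is unnecessary.

2. Genotype the pups and randomize within each litter, balancing sex where possible. Littermates share a dam and an injection, so differences between injections affect both arms alike.

3. Start compound and vehicle on day 12. Allocation follows induction, which leaves only chance differences in starting deletion between the arms.

4. Collect kidneys on day 35 and score cystic area on coded sections. A common endpoint gives cysts equal time to grow, and coding keeps expectations out of the scores.

5. Compare the arms with litter as a blocking factor, since litters can differ in severity. Report the difference and its confidence interval as the effect of the compound.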